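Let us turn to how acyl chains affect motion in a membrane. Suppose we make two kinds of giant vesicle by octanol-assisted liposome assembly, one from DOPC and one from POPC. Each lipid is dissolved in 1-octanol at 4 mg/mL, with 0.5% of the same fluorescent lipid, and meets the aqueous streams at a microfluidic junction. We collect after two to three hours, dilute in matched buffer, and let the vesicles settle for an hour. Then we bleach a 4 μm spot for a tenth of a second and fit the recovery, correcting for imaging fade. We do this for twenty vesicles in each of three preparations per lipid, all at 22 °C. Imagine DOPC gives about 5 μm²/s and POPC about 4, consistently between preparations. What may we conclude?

A bleached spot recovers as unbleached lipids diffuse into it, so the recovery rate tells us how easily molecules move past their neighbours. DOPC has two kinked, unsaturated chains, whereas POPC has one unsaturated chain and one saturated chain that packs more closely. Both are well above their melting transitions at 22 °C, so we expect two fluid membranes, with DOPC somewhat the more mobile.

We might wonder whether octanol pockets left on some vesicles could feed solvent into the bilayer and create the difference. Pockets generally bud off within minutes, however, and our vesicles have had at least an hour. Any that persist are visible as bright caps and are easily avoided. Traces of octanol may remain and shift the absolute values, but both lipids meet the same solvent at the same concentration and receive the same handling. To produce our gap, octanol would have to act consistently more on one of two very similar phosphatidylcholines. A few pocket-bearing vesicles would mainly add scatter, which fits poorly with a difference that repeats across preparations.

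We may conclude that the probe diffuses about 25% faster in these DOPC membranes than in the POPC membranes. With headgroup, probe and temperature held constant, the natural explanation is the chains: replacing palmitoyl with a second oleoyl chain loosens the packing and modestly speeds lateral motion.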